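A fly larva short of moulting hormone may moult once when fed cholesterol, and then stall. Residual enzyme activity probably carries it that far. Scoring this as rescue wrongly blames cholesterol supply for a broadly weakened pathway.

In bacteria, a gene containing a variable repeat may keep its reading frame yet yield an inactive enzyme. Why one added amino acid can do this is unknown, but counting intact frames overcounts active isolates.

In each, meeting one requirement is mistaken for meeting them all.

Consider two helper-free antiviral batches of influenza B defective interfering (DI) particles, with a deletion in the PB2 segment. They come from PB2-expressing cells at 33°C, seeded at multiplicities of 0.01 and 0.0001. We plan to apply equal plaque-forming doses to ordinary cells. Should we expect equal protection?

The dose rests on an easier test than protection, so failures may be counted as successes. A plaque, like the single moult or intact frame, shows limited competence. With PB2 provided by the cells, it need not involve the DI segment at all. Suspect weaker protection from the 0.0001 batch.

In influenza A, such sparse seeding can give normal titers but much less DI RNA and over tenfold poorer suppression, probably because particles missing the segment multiply. To learn whether influenza B follows, quantify deletion-junction RNA against two essential segments. Then compare suppression in non-complementing cells at a challenge multiplicity near 0.01, and choose the batch on that result.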